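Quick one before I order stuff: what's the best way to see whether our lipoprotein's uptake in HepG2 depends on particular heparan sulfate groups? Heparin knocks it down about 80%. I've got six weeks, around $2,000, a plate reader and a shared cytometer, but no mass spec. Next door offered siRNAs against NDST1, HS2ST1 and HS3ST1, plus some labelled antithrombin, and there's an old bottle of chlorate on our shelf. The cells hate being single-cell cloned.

I'd use the siRNAs in bulk cells and measure fluorescent lipoprotein uptake by flow, backed up by competition with desulfated heparins. That needs no cloning and should fit your budget.

- In week one, confirm that heparinase I and III reduce uptake, since heparin can also disrupt binding to LDL receptor family members. Chlorate at 25 to 50 mM for 48 hours, with an NaCl control and ideally low-sulfate medium, tests overall sulfation. The old bottle is probably fine if 10E4 staining falls.
- In weeks two to four, reverse transfect 10 to 20 nM siRNA, ideally two per gene plus a nontargeting control. At 72 to 96 hours, measure uptake for 1 to 2 hours at 37 °C, then wash with cold heparin to remove surface particles. Repeat three times.
- Verify knockdown by qPCR, plus 10E4 for NDST1 and antithrombin for HS3ST1. Check baseline antithrombin binding first, because a weak signal makes that check uninformative. Detach with EDTA for staining, as trypsin strips proteoglycans.
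- Finally, titrate N-desulfated/reacetylated, 2-O-desulfated and 6-O-desulfated heparins against intact heparin at 0.1 to 100 µg/mL. This covers 6-O-sulfation and is your plate reader fallback if transfection fails.

Order the heparinases, 10E4, modified heparins, primers and transfection reagent first. NDST1 loss also lowers downstream O-sulfation, so an HS2ST1 effect is more specific, while a negative result after partial knockdown is inconclusive. Antithrombin recognizes only some 3-O-sulfated motifs, and others may persist even when qPCR detects no other HS3ST isoform. So if staining disappears but uptake holds, conclude only that uptake doesn't need HS3ST1-dependent, antithrombin-binding sites, and report other 3-O-sulfated structures as untested.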